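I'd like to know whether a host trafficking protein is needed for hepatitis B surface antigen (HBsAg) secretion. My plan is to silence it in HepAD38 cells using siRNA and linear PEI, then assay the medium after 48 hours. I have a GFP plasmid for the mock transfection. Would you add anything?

Add a non-targeting siRNA. In HepAD38 cells, branched PEI carrying unmodified, non-targeting DNA of 30–40 nucleotides cuts measured HBsAg by about half, yet PEI carrying a plasmid leaves it untouched. Your mock would miss such an effect. For single-stranded DNA, the answer is X-tremeGENE 9 or One-step DNA Transfecter.

Whether linear PEI or siRNA shares the problem isn't established, so check yours. Match the control's length, strandedness, chemistry, dose and carrier ratio, and compare it with PEI alone at 48 hours. Any drop is sequence-independent. Run that comparison before attributing anything to your protein.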